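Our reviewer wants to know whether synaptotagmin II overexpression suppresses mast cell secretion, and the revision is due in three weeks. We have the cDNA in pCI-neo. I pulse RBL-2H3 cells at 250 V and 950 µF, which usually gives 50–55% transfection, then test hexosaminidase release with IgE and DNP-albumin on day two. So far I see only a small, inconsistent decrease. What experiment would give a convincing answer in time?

Keep the transient format and add a 24-hour G418 step. At present, nearly half the secreting cells lack your construct, so a true 30% inhibition would look like about 15%. Brief selection can push expressers toward 90%, making the expected difference around 1.7 times larger without waiting for stable lines.

On day zero, electroporate 6 million cells in 600 µl DMEM with 25–50 µg plasmid at your usual settings. Prepare at least twice as many cuvettes, since you may lose about half the cells. Include empty pCI-neo and a known enhancer, such as Munc13-4, in that backbone.

At 24 hours, add 0.6 mg/ml G418 to all groups so that drug exposure is matched.

At 48 hours, rinse, count and seed equal numbers of living cells. Sensitize and stimulate them, then divide released activity by released plus cell-associated activity. Measure spontaneous release for each plasmid, and confirm that selected controls still respond well.

This shortcut has not been widely validated. Pilot it with an EGFP resistance plasmid, and adjust the dose if cytometry shows little enrichment.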